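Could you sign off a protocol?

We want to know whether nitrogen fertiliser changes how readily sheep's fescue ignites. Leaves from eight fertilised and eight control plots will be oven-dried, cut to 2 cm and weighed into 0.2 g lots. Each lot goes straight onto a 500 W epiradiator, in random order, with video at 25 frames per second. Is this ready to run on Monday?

Not quite, because you are pairing a very fast-responding specimen with a very strong stimulus. A treatment can only show up as a change in delay if there is an appreciable delay to change. Hair-fine fescue touching the hot surface is likely to flame on arrival whichever plot it came from, and you would record a fertiliser effect of zero even if one exists.

Instant ignition is a known problem with fine grasses on a 500 W disc, and the cure is less heat. Support the leaves on 2-mm wire mesh about 1 cm above it, and confirm 370–400 °C at the empty mesh. Expect delays of the order of 1–4 s, which your camera can resolve. Before Monday, check that spare leaves from both treatments flame, and do so well after placement. Adjust the height if necessary, then leave it alone.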